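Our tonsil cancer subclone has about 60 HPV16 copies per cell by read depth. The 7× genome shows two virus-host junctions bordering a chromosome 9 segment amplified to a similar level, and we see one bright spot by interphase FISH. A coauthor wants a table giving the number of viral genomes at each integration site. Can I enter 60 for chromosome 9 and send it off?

List 60 as the total per cell, and get the chromosome 9 figure from a single-cutter Southern blot and fiber-FISH. Everything you describe could also be seen if a virus-only tandem array accompanied the mapped one. Its two unamplified junctions can escape 7× sequencing, neighboring arrays can share a spot, and similar depths cannot exclude it.

Hybridize the blot with a viral probe. Alternating virus-host repeats produce the junction bands your breakpoints predict, while head-to-tail genomes run at 7.9 kb. Episomes run there too, so check for them with an enzyme that leaves the virus uncut. Your estimate for the mapped array is 60 × junction signal / total viral signal.

Then comb DNA from the same passage, label virus and flank in different colors, and counterstain. Examine roughly a hundred virus-bearing fibers, whether or not they carry flank. Since fibers break, compare the highest alternating counts with your blot estimate.

Using the total can overstate a site slightly or severalfold. How often that happens in tumors is unknown, so measure it in your subclone.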